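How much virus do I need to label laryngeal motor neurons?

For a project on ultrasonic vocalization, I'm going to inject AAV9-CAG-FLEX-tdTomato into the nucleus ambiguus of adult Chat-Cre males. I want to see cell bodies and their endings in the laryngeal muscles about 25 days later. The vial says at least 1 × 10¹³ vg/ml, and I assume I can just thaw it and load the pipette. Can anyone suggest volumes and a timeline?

Best answer: Plan your timeline around days 14 to 21. AAV in the ventrolateral medulla can cause sudden toxicity at about that point, even in mice that bounced back from surgery. This is known from bench experience, and nobody has pinned down why it happens. If you inject everyone and judge by the first week, you'll have committed all your males before learning whether they tolerate the dose.

Test your lot in a few Cre-positive animals for all 25 days, and try it diluted first. That is no guarantee of safety, but at one-tenth strength this vector still labels axons as far away as the heart when you immunostain.

1. Find the real titer, because "at least" may hide a higher number. Add 2 µl of stock to 18 µl of sterile vehicle for a nominal 1 × 10¹² vg/ml.
2. To cover the nucleus, make three 50 nl injections at 300 µm intervals along its rostrocaudal axis. Wait five minutes each time before pulling out, and avoid the dorsal motor nucleus of the vagus.
3. Write down the dose, using vg = vg/ml × nl × 10⁻⁶. Your 150 nl comes to 1.5 × 10⁸ vg at the nominal titer.
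4. Check weight, breathing and activity every day through day 25, weekends included, and have humane endpoints ready.
5. Stain medulla and larynx for tdTomato and PGP9.5. Start with primaries at 1:500 overnight at 4°C, followed by fluorescent secondaries at 1:1,000 for two to four hours at room temperature. A Cre-negative control should have no labeled neurons.

Should you see late illness or lost neurons, go lower or swap the lot or promoter. Should healthy mice show no signal, troubleshoot your coordinates and antibodies before going higher. If the mice stay well and the endings are labeled, run your remaining males the same way.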